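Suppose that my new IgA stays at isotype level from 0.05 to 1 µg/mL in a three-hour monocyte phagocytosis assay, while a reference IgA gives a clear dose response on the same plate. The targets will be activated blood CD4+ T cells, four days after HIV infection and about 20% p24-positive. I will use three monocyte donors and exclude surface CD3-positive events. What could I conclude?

Best answer: People will query the modest infection rate, but 20% is within the 10–40% that suffices.

A flat curve in any engulfment assay raises the question of whether the target could be swallowed at all. An oversized one can hide an active antibody. That is probably why infected CEM-NKr cells sometimes give no uptake by monocytes. Results vary by lab, so anyone using that line should check it against primary cells.

You are already using primary CD4+ T cells, which are smaller than monocytes and are the default target, and your reference would confirm that they can be taken up. Read the result in the usual way, and report that the new IgA has no detectable phagocytic activity against this strain at these doses.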